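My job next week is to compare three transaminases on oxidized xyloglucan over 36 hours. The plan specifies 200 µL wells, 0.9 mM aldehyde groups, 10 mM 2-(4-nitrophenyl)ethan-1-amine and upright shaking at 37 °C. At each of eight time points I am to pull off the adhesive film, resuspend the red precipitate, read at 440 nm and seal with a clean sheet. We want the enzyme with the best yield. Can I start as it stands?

Running out of donor would be the natural fear in so long a reaction, but a roughly elevenfold excess is ample even though forming the color uses some too.

What bothers me is the word "resuspend". It tells me that the record of the reaction is a solid, and solids don't obey the simple relation between absorbance and concentration. They scatter, they aggregate, and they attach to things, including things that get thrown away.

So I would be comparing three opaque suspensions, with errors whose size and sign I don't know. I would also be binning whatever red material had reached the film, over and over. That loss pushes late readings down, and late readings are the ones that decide yield. I could choose the wrong enzyme.

The remedy rests on a known quirk of this precipitate, which is that it coats adhesive in a layer clear enough to measure through. I'll seal quadruplicates once with optically clear PCR film, take a baseline, and shake at 600 rpm with the film underneath and the liquid resting on it. Pyruvate standards from 0.1 to 1.0 mM will get the same treatment and about 24 hours to finish. Even complete conversion of my acceptor falls within that range.

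Before starting, I'll rewrite the time point instruction: turn the plate upright, leave the film attached, average nine positions per well at 440 nm, invert, and resume shaking. One sheet must last all 36 hours.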